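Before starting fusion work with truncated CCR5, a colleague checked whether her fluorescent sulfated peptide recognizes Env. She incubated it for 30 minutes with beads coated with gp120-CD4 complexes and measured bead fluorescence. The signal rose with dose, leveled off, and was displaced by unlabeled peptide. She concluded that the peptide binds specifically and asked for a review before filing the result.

A brief peptide exposure can mislead when the readout is rescued fusion, because truncated CCR5 apparently takes hours to engage after peptide binds. That situation calls for peptide throughout a two-hour hold near 27°C before warming. These beads, though, carry only gp120 and CD4. There is no coreceptor to engage, and peptide binding itself is quick. Her ordinary incubation suits the question, and saturation together with competition supports her conclusion. She should subtract the signal remaining with excess competitor, plot specific binding against concentration, and file the result as planned.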